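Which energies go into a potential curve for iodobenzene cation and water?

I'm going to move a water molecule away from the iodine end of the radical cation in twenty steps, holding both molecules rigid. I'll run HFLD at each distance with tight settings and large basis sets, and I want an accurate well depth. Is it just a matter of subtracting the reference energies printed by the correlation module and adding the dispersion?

Best answer: Check which energies those are. The correlation step works with a restricted determinant, often made from quasi-restricted orbitals (QROs), but nothing obliges you to use its energy. For this family of complexes, doing so costs roughly 0.7 kcal/mol in average accuracy compared with unrestricted Hartree–Fock (UHF). ROHF recovers only part of that.

Build each point as V(R) = ΔE_UHF(R) + E_disp,QRO(R), where ΔE_UHF is the complex minus both monomers, with ghost functions for the counterpoise correction.

Follow ⟨S²⟩ along the scan and for the cation itself. A value above about 0.95 is a warning sign rather than a firm limit, and calls for ROHF and QRO curves as well. UHF can come last when contamination is strong, though little evidence lies behind that.

Good spin values don't prove UHF is best, so compare all three totals with converged DLPNO-CCSD(T) near the minimum. Don't substitute MP2, which prefers ROHF here. Use the UHF curve if it is close enough, a restricted curve if that clearly wins, or full DLPNO-CCSD(T) if they all miss.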